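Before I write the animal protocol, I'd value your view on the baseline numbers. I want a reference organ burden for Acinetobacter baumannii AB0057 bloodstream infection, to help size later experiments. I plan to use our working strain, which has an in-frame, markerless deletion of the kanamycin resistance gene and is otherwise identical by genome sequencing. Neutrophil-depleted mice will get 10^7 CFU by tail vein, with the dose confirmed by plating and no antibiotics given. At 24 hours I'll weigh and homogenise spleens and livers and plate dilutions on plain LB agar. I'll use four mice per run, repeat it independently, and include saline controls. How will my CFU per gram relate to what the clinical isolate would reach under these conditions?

I'd expect your strain to reach about the same burden as the clinical isolate. Could losing the resistance gene change colonisation, though? It would have to do something useful without antibiotic present, carry a large fitness cost, or disturb its neighbours when removed. A kanamycin-modifying enzyme has no drug to act on in these mice or on plain LB. An in-frame, markerless deletion makes downstream effects unlikely, and sequencing shows no other changes. Saving the cost of one enzyme would barely register over 24 hours, against mouse-to-mouse scatter that is often severalfold. So your spleen and liver CFU per gram should match AB0057 within normal variation, and you can use them to size later experiments.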